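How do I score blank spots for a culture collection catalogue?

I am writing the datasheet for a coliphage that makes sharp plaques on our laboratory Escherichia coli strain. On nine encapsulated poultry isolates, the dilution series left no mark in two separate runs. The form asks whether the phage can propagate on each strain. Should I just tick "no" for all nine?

Test in broth first. Acinetobacter baumannii phages can propagate despite blank lawns and normal growth curves. Whether yours does is uncertain, so count its progeny.

Seed triplicate, freshly diluted cultures with 10^4 PFU/ml and grow for three days, subculturing 1:100 daily. Titre daily filtrates on your laboratory strain, where plaques are visible. Run that strain as a positive control, plus phage-only and bacteria-only tubes. Dilution leaves roughly 1 PFU/ml, so sustained counts far above this, with clean controls, mean "replicates in liquid". Otherwise, if the phage disappears and the positive control works, write "no infection detected".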